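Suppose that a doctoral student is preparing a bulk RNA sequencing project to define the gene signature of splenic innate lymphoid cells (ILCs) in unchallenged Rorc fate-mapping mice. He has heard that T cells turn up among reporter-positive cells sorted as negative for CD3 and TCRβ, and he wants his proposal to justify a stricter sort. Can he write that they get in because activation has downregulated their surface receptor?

**Can he give activation as the cause?**
He can offer it only as a candidate, since dim antibody staining or the position of the gate could produce the same leak. He can say without qualification that CD5-positive T cells pass CD3 and TCRβ exclusion in these mice. They share the fate label, greatly outnumber ILCs and, in spleen, are mainly αβ T cells.

**What would they do to his signature?**
They can make up around three quarters of the splenic gate, so much of the RNA would come from T cells. Multiplying by the CD5-negative fraction corrects a cell frequency, but it cannot separate pooled transcripts. He has to remove the cells at the sorter.

**What should he propose?**
He should add CD5 on a dedicated channel, set the threshold from a fluorescence-minus-one control and the spleen's own T cells, and sequence only the CD5-negative fraction. A little Trac and Trdc signal is to be expected in it. His justification should read, "We will also exclude CD5-positive cells, because T cells otherwise persist in this gate despite CD3 and TCRβ exclusion."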